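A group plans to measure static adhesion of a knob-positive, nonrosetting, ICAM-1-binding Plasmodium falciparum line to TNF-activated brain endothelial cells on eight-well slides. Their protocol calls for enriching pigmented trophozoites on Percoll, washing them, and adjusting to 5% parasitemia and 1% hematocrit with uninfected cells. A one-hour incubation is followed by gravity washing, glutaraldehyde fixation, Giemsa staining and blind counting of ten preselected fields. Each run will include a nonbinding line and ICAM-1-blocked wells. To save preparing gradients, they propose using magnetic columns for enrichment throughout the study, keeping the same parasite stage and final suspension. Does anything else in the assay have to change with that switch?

Percoll separates mature infected erythrocytes by their lower density, whereas a magnetic column retains them through their paramagnetic hemozoin. Both properties develop as the parasite grows, so both methods recover pigmented stages, which display PfEMP1 on the red cell surface. The switch would require other changes only if it altered the adhesive properties of those cells or what accompanies them into the wells.

Loss of selection for knobs is one possibility. It would matter if the original method were gelatin flotation, which favors knobby cells, but Percoll does not select for knobs, so no such safeguard is being removed. Neither method selects for ICAM-1 binding either, and drift in var expression during culture is no more likely than before. Passage through a column needs no antibody, bead or enzyme, so there is no evident reason for PfEMP1 to be masked or stripped.

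Columns also retain schizonts and free hemozoin. The harvest stage is unchanged, however, and Percoll recovers schizonts too. Free pigment can stimulate endothelium, but it is mainly released at schizont rupture and should be limited in a trophozoite harvest. The endothelium is already activated by TNF, and one hour leaves little time for additional ICAM-1 synthesis. Loose pigment is also readily distinguished from infected erythrocytes after Giemsa staining, so it should not inflate the counts.

Enrichment purity may differ between methods, but adjustment to 5% parasitemia and 1% hematocrit fixes the numbers of infected and uninfected cells delivered. Because the line does not rosette, differences in rosette disruption do not arise. Washing, fixation and counting thus act on essentially the same suspension as before.

Finally, using columns throughout means that enrichment method cannot be confounded with any comparison within the study. The nonbinding line and ICAM-1-blocked wells already establish background and receptor specificity in every run, leaving little for a side-by-side trial with Percoll to add.

Nothing else in the assay has to change, and magnetic enrichment can be adopted as proposed.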